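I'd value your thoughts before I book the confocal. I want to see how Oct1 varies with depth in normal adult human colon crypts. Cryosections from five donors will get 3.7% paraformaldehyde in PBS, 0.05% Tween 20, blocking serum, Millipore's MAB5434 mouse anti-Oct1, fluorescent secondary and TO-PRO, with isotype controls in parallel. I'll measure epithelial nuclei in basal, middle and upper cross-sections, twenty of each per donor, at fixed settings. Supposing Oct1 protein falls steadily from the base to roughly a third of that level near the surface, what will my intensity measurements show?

You should see nuclear intensity fall stepwise from basal to middle to upper sections. After background subtraction, with the base set to 100%, I'd expect roughly 65–70% in the middle and 35–40% at the top, depending on how near the surface you sample.

My reasoning is that a fluorescent secondary gives a signal approximately proportional to accessible antigen, and a threefold range fits comfortably within a confocal's capacity. Set the gain on basal nuclei so that they don't saturate. Raw ratios will look a little shallower because background adds to every reading, and your isotype controls let you estimate that offset.

I did wonder whether 0.05% Tween is enough to let antibody into nuclei. But freezing and sectioning already disrupt membranes and cut many nuclei open, and access would have to vary systematically along the crypt to distort the gradient. All three levels get the same treatment, so I wouldn't expect that.

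Individual nuclei will scatter, but averaging twenty cross-sections per level should make the decline clear in each of your five donors.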